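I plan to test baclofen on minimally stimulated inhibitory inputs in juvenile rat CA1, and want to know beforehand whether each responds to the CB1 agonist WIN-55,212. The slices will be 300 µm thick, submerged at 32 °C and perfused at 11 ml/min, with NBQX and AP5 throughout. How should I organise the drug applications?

Contamination by excitatory currents is the usual worry, but your blockers deal with that. Look instead at your need to sort a preparation with one treatment and then reuse it. A fat-soluble compound can outlast its application, probably by building up in tissue, and waiting for its full effect gives it longer to do so. After ten minutes of WIN, you would be testing baclofen on an input that was still suppressed, and an antagonist would only leave the receptors occupied by something else.

Sorting doesn't need the full effect, however, and at your flow a brief exposure can reverse. Record five minutes of baseline, stimulating every ten seconds, then give 1 µM WIN for two minutes and stop. Sensitive inputs fall by roughly 40%, with wide scatter, so average the sweeps, including failures, against equally long baseline windows. Wash for about five minutes without antagonist. Add 10 µM baclofen once the mean is stably back in its baseline range, and otherwise wash longer or discard the recording.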